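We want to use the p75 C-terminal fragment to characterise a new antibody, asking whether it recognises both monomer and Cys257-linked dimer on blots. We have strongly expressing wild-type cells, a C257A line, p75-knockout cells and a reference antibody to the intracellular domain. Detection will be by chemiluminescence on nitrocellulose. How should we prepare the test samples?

Unrelated bands are the first worry with a new antibody, but your knockout will identify those. Think instead about whether your test material will present both targets. Protecting a bond by skipping a dissociation step can leave other molecules entangled, so the position where you expect them is nearly empty.

If you skip reductant, this fragment can run as a smear with little monomer, probably owing to aggregation. A good but less sensitive antibody might then be labelled dimer-selective.

Make the samples with 1% β-mercaptoethanol instead of none or the normal 5%. This particular dimer, linked within the membrane, survives that amount, and the smear clears. Lyse cold with protease inhibitors and 10 mM iodoacetamide, and heat every tube alike. Experience with this recipe is narrow, so use the reference antibody to confirm monomer at 25–30 kDa and a roughly 50 kDa dimer that is absent from C257A. Then test the new antibody on a duplicate blot.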